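Growth-inhibition assays rank vaccines by how well immunized rabbits' antibodies suppress a parasite. Yet potency can differ between cohorts given the same vaccine, and nobody knows why. Remeasuring one cohort's stored sera gives reassuringly similar answers. Repetition reveals nothing about a factor that stays the same throughout.

**Exercise**

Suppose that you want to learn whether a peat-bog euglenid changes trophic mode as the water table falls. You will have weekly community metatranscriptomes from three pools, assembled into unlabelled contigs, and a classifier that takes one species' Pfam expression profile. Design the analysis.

**Solution**

Extracting one species requires a reference database. If every sample uses the same one, it becomes your lone cohort, and three agreeing pools could lend false confidence to a switch or its absence. Unlike a cohort, though, it can be replaced without new samples.

In marine dinoflagellates, the reference can decide the predicted mode, probably because its gaps mimic unexpressed genes. Suspect this in the euglenid, and test it. Choose two databases covering the species, adding local transcriptomes if needed, and bin against each separately with identical settings. Classify both sets of profiles. Then follow each bin's photosynthesis, carbon fixation, digestion and autophagy expression over the weeks, remembering that phototrophs also use catabolic pathways. Accept a predicted shift only when both databases give it and those pathways support it.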